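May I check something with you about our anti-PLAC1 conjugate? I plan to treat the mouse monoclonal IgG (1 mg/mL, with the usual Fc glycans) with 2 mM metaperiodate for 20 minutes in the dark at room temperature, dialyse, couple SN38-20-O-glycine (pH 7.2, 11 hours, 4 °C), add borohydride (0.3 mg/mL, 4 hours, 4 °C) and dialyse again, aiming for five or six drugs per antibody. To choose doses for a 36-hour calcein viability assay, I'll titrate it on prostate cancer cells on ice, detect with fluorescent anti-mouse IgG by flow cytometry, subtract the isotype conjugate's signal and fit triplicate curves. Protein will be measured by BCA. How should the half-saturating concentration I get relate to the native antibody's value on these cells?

The comparison depends on whether conjugation changes the binding sites, the detection or the concentration axis.

Damage to the binding sites is conceivable, since periodate can oxidise methionine and borohydride can reduce disulfides. However, 2 mM periodate for 20 minutes acts mainly on sugar diols, placing the aldehydes and hence the drug on Fc glycans, far from the antigen-binding loops. Borohydride at about 8 mM in the cold is also mild towards folded IgG. A twofold shift through inactivation would require losing about half the active antibody, which is unlikely under these conditions. Five or six SN38 groups add hydrophobicity, but extensive aggregation or cross-linking is not expected at 1 mg/mL.

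Detection could differ because the secondary antibody sees a modified Fc. A polyclonal anti-mouse IgG recognises many protein epitopes, however, and a constant loss of signal per bound antibody lowers the plateau without moving the midpoint. Drug-related stickiness should largely cancel against a similarly loaded isotype conjugate, while keeping the cells on ice suppresses internalisation of both conjugated and native antibody.

An error in BCA would not cancel, because only the conjugate carries SN38, whose phenol might reduce copper. Overestimating protein would raise the apparent half-saturating concentration by the same factor. Yet five or six drugs would have to generate as much colour as the entire IgG, with its peptide backbone and dozens of tyrosine, tryptophan and cystine residues, to cause a twofold shift. A rough expectation is a bias of a few percent to a few tens of percent, and the final dialysis removes residual reductant and soluble free drug.

The conjugate's half-saturating concentration should therefore be close to the native antibody's, perhaps slightly higher but probably within roughly twofold, when both are titrated with the same cell number, volume and incubation time. It is an apparent, bivalent cell-binding value and a reasonable centre for a broad dose series in the calcein assay, although killing will also depend on uptake and SN38 release.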